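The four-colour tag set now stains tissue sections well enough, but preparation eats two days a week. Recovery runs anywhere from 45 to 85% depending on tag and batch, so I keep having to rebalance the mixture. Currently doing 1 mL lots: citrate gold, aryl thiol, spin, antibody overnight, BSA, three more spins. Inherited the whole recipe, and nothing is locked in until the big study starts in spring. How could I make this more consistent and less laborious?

I'd make larger lots less often, review the reporters and add PEG stabilisation, since your variable recovery probably comes from aggregation and sticking during the four spins.

1. Find the loss first by following peak absorbance times volume through one prep of your worst tag. If it comes at coating or the first spin, suspect the reporter. Thiophenols with electron-donating para groups (methoxy, hydroxy, amino) leave citrate gold with less stabilising charge. Try replacing those with electron-withdrawing ones (positive Hammett constant), such as nitro, cyano or trifluoromethyl, checking recovery and that all four spectra stay distinguishable.

2. Add the lowest reporter dose that gives enough signal, then carboxy-PEG-thiol and methoxy-PEG-thiol (try 1:4, around 3 to 5 kDa) before the first spin. PEG hinders passive adsorption, so couple the antibody with EDC/sulfo-NHS for about two hours.

3. Use low-binding tubes and 0.01% Tween 20, and drop to two final washes if tissue background allows.

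4. Scale to 10 mL, then larger, reserving single lots of gold and antibodies for the study.

5. Store the colours separately at 4 °C with BSA and preservative. Measure Raman brightness per unit absorbance once per lot to set the mixing ratio.

Compare old and new tags on adjacent sections, and start checking shelf life now, at two, four, eight and twelve weeks. If PEG hurts staining, keep passive adsorption, optimise the pH for each antibody and scale that up instead. Even monthly preparation would save most of those days.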